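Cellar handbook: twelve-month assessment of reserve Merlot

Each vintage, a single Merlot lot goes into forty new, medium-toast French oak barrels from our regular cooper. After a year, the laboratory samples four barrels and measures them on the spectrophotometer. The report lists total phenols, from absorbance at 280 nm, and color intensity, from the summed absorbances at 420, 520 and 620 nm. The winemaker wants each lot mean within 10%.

1. Choose the usual four barrels at random and keep their samples separate. Both reported measures typically have a between-barrel coefficient of variation (CV) near 3%, so four give a 95% interval of about ±5%, comfortably within the target.
2. Confirm that the request matches the standard report. Dozens of barrels can be needed when anthocyanins in aged wine are estimated by subtracting sulfite-resistant color from total pigment color, because the small remainder magnifies variation. This report uses a direct reading and a sum, so that problem does not arise.
3. Clarify the samples, dilute for the ultraviolet reading, and read color undiluted in a short-path cell. Haze inflates absorbance, and dilution shifts wine color.
4. Average any repeat readings within each barrel, because the barrel is the independent unit.
5. Report each mean with limits of ±3.18 × s/√4, where s is the standard deviation of the four barrel values. This shows the precision achieved and checks that the typical CV holds for this vintage.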